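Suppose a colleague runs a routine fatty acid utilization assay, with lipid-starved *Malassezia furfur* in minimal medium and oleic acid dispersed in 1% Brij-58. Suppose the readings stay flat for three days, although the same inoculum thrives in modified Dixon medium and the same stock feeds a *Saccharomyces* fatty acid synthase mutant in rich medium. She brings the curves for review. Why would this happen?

This pattern matches a known failure whose cause has not been established. In minimal medium, starved *M. furfur* can fail to grow on oleic acid in Brij-58, yet grow on the same acid in Tergitol NP-40. Brij might inhibit starved cells, or it might deliver the acid poorly. Her controls would show that the inoculum is alive and the stock can feed another yeast, but they would not settle either explanation.

She can act without knowing the mechanism. A workable stock is 10 mM oleic acid in 10% Tergitol, warmed and filtered, then diluted tenfold to give 1 mM acid in 1% detergent. She should run this beside 1% Brij and no detergent, each with and without the acid, and keep the Dixon control. Tergitol does not support growth itself, so growth in it alone may reflect carried-over lipid and calls for further washing or starvation.

She should keep Brij for the *Saccharomyces* mutant, withhold the verdict that oleic acid is unusable, and repeat the *Malassezia* assay with Tergitol.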